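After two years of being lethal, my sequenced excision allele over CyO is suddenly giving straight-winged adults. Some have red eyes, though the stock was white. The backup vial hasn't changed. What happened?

The stock has almost certainly been contaminated, by a stray fly or a mix-up during flipping. A suppressor or the loss of a linked lethal could give you straight wings, but wouldn't explain red eyes in a white stock. One outside fly carrying a functional white gene and a normal second chromosome explains both, and fits with the unchanged backup. The straight-winged flies are probably your allele over a foreign chromosome, or don't carry it at all, so there is no reason to doubt the lethality.

I'd discard the affected vial and any copies made from it, then expand the backup. Don't try to clean it up by picking white-eyed Curly flies, because they can look right while carrying the foreign chromosome over CyO.

Before relying on the backup, score 100 or so progeny, which should all be white-eyed and Curly. Raise them uncrowded at 25°C, since Curly can be weak at 18°C. Confirm the allele by PCR across the excision breakpoint, sequencing it if the size change is too small to see. If you want direct evidence of what happened, run the same test on several straight-winged flies first. True surviving homozygotes would have only the excision allele, whereas flies from contamination will carry a wild type copy.

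Should the backup fail too, cross single Curly males to virgins from a clean white-eyed balancer stock, genotype each father once larvae appear, and rebuild from a confirmed carrier. Check that the rebuilt line is still lethal, ideally over a deficiency as well.

Look back over any crosses set up from the bad vial in the past two or three generations, as the contamination probably predates your noticing it. It's also worth inspecting its neighbours in the tray, and keeping two copies of the restored stock flipped on different days.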